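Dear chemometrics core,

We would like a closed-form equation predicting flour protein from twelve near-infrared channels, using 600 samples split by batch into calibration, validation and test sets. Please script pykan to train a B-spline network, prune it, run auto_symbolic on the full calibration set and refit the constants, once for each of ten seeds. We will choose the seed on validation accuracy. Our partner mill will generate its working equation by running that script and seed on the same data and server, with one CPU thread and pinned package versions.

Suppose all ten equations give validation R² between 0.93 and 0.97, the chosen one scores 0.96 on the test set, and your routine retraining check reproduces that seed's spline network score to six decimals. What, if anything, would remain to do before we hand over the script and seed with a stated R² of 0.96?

The 0.96 belongs to one particular equation, while the mill will use whichever equation its own run produces. I need to know whether those will be the same.

The statistical side looks sound to me. Splitting by batch limits leakage, and choosing the seed on validation data leaves the test score unbiased by that choice. Using the same data, server, package versions and single thread also removes most of the usual reasons for a rerun to change, provided our original run used those settings too.

Our retraining check, though, only reproduces the score of the spline network. The mill goes on through pruning, auto_symbolic and refitting. Pruning applies thresholds, and auto_symbolic picks a winning function for each edge from candidates that may fit almost equally well. A numerical discrepancy too small to show in six decimals of R² could flip one of those choices, and refitting would then settle on other constants. Strongly correlated infrared channels make it especially easy for different models to score alike. Also, if any step draws on a random generator that is not reset, a seed run within our loop of ten could behave differently when run alone.

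Could I rely on all ten equations being good? Their validation scores suggest that another equation would probably be usable, but a range of 0.93 to 0.97 does not justify attaching 0.96 to any equation the script might produce. I think an exact repeat is more likely than not under such tight conditions, but we have not yet checked the thing we are delivering, and doing so is cheap.

Before handover, I would run the complete script with only the chosen seed, a few times in fresh processes, exactly as the mill will. I would compare the terms, constants and test predictions of each printed equation with those of the one that scored 0.96. If they agree, we can hand over the script and seed with that figure, enclosing the equation as the expected output. If they do not, the mill should receive the saved, tested equation itself as its working model.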